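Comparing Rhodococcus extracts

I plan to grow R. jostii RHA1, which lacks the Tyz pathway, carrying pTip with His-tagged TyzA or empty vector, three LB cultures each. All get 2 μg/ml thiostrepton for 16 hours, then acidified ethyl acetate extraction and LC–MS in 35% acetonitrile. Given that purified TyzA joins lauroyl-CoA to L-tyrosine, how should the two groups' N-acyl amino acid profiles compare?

Inside RHA1, TyzA will draw on the host's amino acids and acyl-CoAs. Activity with lauroyl-CoA and tyrosine shows that it can use that pair, but doesn't establish exclusivity. Rhodococcus has an active fatty acid metabolism and LB supplies plenty of amino acids, so related products are likely. Without the downstream Tyz enzymes, these should remain N-acyl amino acids.

The expression system could conceivably skew that mixture. Thiostrepton is present in both groups, however, and the promoter controls how much TyzA is made without changing its selectivity. High enzyme levels could bring minor products above detection or draw down a scarce acyl-CoA. That might shift proportions, but erasing the contrast with empty vector would take almost no active enzyme or very rapid product breakdown, and neither is suggested here.

Recovery also affects proportions. Acidified ethyl acetate suits these compounds, but the longest chains may dissolve less well in 35% acetonitrile and will need a stronger organic gradient to elute. This could understate those species in both groups without concealing lauroyl-tyrosine.

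I would expect clear accumulation of N-acyl amino acids in the TyzA cultures, with little or none of the same products in the empty-vector cultures. Look for N-lauroyl-tyrosine at about m/z 364.25 in positive mode or 362.23 in negative mode, alongside tyrosine derivatives with other chain lengths and probably some phenylalanine analogues. The C12 product needn't be the largest peak, because the profile reflects host substrate supply as well as enzyme preference.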